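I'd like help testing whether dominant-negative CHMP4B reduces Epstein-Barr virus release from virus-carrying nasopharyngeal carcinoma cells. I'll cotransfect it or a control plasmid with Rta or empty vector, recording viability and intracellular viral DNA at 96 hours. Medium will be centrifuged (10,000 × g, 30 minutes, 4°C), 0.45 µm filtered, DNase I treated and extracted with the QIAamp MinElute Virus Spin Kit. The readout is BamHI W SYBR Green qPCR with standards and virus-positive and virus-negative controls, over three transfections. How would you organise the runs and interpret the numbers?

Let's follow the sample. The spin removes debris and some virions, and the filter adsorbs a few more. With matched tubes, volumes and membranes, those fractional losses should largely cancel. DNase needs magnesium and calcium, so we add its buffer, then stop it with EDTA before opening capsids. Carrier RNA aids recovery without amplifying, and a dry spin removes inhibitory ethanol. SYBR also reports primer dimers, so we check melt curves.

Could broken cells supply unpackaged genomes? To matter, these must survive spinning, filtration and digestion in amounts rivalling virion DNA. That is unlikely with similar viability across arms, and a digested DNA spike will confirm that the enzyme works.

Could CHMP4B simply kill cells or impair replication? Our viability and intracellular DNA measurements would reveal either.

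The design stands. We run all four combinations together with equal total plasmid, keeping each transfection's samples on one plate with standards and controls. W repeat number cancels within one line. We first confirm that Rta raises extracellular copies well above empty vector, then compare CHMP4B with control within each transfection. Fewer protected copies per mL, with similar viability and intracellular DNA, means reduced release. If intracellular DNA falls proportionally, we suspect an earlier defect.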